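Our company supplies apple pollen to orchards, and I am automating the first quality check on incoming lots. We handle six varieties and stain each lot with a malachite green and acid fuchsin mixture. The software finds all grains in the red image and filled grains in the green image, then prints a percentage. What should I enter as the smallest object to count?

Enter a different value for each image. Measure grains from all six varieties, then choose a red value that keeps the smallest empty grains and a green value slightly below the smallest filled ones. With one low value, any little fuchsin-stained beads on filled grains can add to the green count alone, so a poor lot could pass repeatedly. Such beads occur in some grape cultivars, but I cannot say whether your apples have them. Try both green values and check each variety by eye. Germination still needs its own test.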